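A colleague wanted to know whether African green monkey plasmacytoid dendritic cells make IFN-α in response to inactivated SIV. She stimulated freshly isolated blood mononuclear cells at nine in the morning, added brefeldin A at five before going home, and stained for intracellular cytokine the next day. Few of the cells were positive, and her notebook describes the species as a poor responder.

Eight hours passed before secretion was blocked, and interferon released in that interval cannot be stained. Inactivated SIV strongly induces IFN-α within 2 hours in rhesus macaques and sooty mangabeys, and the mangabey response fades early. A similarly brief burst in green monkeys would look almost absent here. She should repeat with brefeldin A at 2 hours, again processing the blood immediately. Because that timing needs confirming in this species, she should also compare 4- and 8-hour additions on the same draw and follow mRNA in unblocked wells at 2, 4, 8 and 18 hours.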